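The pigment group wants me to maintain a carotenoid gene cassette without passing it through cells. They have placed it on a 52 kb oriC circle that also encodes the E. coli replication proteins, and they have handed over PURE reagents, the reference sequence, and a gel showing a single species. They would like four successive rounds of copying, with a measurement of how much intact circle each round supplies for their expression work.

What catches my eye is the single species on that gel. Shared proteins would favor any shortened circle that kept oriC, but none is visible yet. Such circles probably form by breakage and religation during incubation. Plain buffer leaves that route open, while emulsions may be needless work for four rounds. I will try suppressing formation by crowding.

1. I will check expression on the complete pigment construct, since a small reporter can conceal shortages. Adding purified replication proteins in groups, then individually, will show what is limiting. Primase and single-stranded DNA-binding protein are likely candidates for translation-enhancing N-terminal tags or codon optimization.

2. I will make sure there are inward-facing ter sites around oriC, along with Tus, RecG, RecJ, and exonucleases I, III and V. These limit aberrant products but will not prevent small circles alone.

3. The decisive addition is 8% (w/v) dextran 200,000, on both sides of the membrane in every round. I will dialyze 10 µl containing 50 pM template against 150 µl through a 6–8 kDa membrane, shaking for nine hours at 37°C. A series lacking dextran will accompany all four rounds, because differences can emerge late.

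4. To finish intermediates, I will dilute a sample fivefold into replication buffer with supercoiling and repair enzymes and RNase A for 15 minutes at 37°C. I will measure the full-length supercoiled band against a dilution series on 0.5% agarose. Some linear DNA and signal in the wells are normal.

5. Supercoiled output divided by input gives the factor by which I dilute the unpurified reaction into fresh mix. The log2 values of these factors add up to total doublings.

6. I will look for stable yields without accumulating lower bands, then sequence the product, including origin and cassette.

The protective mechanism is still a hypothesis, and gels miss rare deletions. Indefinite maintenance would need separate testing and perhaps compartments.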